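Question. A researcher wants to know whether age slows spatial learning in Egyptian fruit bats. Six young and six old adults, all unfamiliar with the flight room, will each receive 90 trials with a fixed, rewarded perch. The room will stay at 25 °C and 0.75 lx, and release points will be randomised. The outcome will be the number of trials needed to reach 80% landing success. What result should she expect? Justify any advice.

Model answer. Both groups must learn from scratch in surroundings that offer very little to one of their main senses. Animals may be able to carry out a familiar task in such surroundings while being unable to pick it up there. If a shared obstacle holds nearly everyone at the bottom of the scale, differences in ability have no chance to appear.

The obstacle in this design is the lighting. The species echolocates, but probably depends on its longer-range vision to learn a layout. She should expect few or no bats of either age to qualify within 90 trials, although the supporting evidence is sparse and some might succeed. Most would have no trials-to-criterion score, and the similarity between groups could be mistaken for evidence that age has no effect.

Naive Egyptian fruit bats may not learn a perch's location in dim light, even though they can find it there once they know it. She should therefore measure initial learning at about 28 lx, giving both groups the same opportunity to explore and continuing until each bat scores 80% on two consecutive days. Those counts provide her age comparison. If she also wants performance in near darkness, she should then drop to 0.75 lx with the layout unchanged, retrain to the same standard, and report the retraining trials as a separate outcome.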